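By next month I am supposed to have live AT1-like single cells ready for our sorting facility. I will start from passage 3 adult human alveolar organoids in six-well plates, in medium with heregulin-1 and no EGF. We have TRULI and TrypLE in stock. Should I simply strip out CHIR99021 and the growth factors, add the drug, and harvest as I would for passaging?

Stripping them out would cost me growth and leave shrunken-looking, vacuolated organoids, when TRULI induces AGER perfectly well with everything retained. In complete medium I get a growing, compact mixture, and the cells I recover are mainly partway between type 2 and type 1. Digestion may take 30 minutes whichever medium I choose, so I'll inspect it every 4 minutes. The plan is 10 days of expansion, 7 days of TRULI in complete medium, and a count of live AGER-positive cells per dome before I give the facility a number.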